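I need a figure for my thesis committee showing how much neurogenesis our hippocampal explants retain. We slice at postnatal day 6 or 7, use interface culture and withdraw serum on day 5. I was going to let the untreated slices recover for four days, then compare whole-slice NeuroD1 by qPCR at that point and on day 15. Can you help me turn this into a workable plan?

A quick version of that figure would suggest neurogenesis is intact when most of it has gone. NeuroD1 mRNA changes little in these explants, yet granule cell production sinks to about a tenth within a week. Switch to doublecortin (DCX), and take your baseline on the day of slicing, because waiting four days skips much of the decline. Add harvests near days 3, 7 and 15, and plot DCX normalized to ribosomal protein S12 relative to day 0. That gives the trend but understates the loss. To say how much remains, or whether a treatment helps, count newly born cells.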